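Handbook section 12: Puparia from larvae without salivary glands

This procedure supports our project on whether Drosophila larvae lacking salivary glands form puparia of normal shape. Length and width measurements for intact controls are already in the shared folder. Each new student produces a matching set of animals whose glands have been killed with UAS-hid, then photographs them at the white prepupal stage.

1. Choose GawB-derived hsp70-Gal4, and give no heat shock. It is constitutively active in larval glands. The supposedly specific AB1, C147, T155 and 34B drivers leave no surviving larvae with hid, probably because they also express in vital tissues.
2. Rear the cross at 25°C, always below 30°C, because heat can induce Gal4 everywhere.
3. Supply fresh, moist yeast paste, since glandless larvae can pupariate on soft food.
4. Include UAS-nuclear-GFP to verify gland loss against reporter-only controls, and count puparia in a pilot, because survival rates are not established.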